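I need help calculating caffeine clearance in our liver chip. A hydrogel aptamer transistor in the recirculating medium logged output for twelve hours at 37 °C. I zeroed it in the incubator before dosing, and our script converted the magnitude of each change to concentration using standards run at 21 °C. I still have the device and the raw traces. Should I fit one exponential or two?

First recalibrate that device in culture medium at 37 °C, keeping the response's sign. Uncharged caffeine registers through aptamer refolding, which warming can weaken, cancel or invert without stopping binding. Zeroing cannot repair that, and a wrong calibration can distort your decay curve. Fit S = Smax·c/(K + c), then reconvert the signed, unsaturated readings with c = K·S/(Smax − S). Only then compare clearance models. If warm standards give no response, these traces cannot yield clearance, and you should screen aptamers across temperatures, including 37 °C, before repeating.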